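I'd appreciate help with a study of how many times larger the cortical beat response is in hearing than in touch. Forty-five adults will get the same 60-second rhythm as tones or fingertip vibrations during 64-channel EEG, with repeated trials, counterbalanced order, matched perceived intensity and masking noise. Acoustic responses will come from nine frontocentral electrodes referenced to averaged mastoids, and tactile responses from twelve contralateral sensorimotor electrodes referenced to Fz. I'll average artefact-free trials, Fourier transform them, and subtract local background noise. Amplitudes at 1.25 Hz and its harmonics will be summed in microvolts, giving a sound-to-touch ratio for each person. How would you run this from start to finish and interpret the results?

Consider what the neurons experience during your minute of rhythm. Both populations respond strongly at onset, then adapt while continuing to follow the events. Touch may adapt more, but rests and counterbalancing should keep that modest, and you can check by comparing trial halves.

The larger problem arises between those neurons and your electrodes. Auditory currents in both temporal lobes project positively to frontocentral scalp when the mastoids go negative, and vice versa, so your subtraction captures them very efficiently. Fingertip responses arise largely in contralateral sulcal cortex, with a different orientation and extent. Fz picks up part of that field, so subtracting it can cancel or enhance the signal, and averaging twelve electrodes may mix opposite polarities. Each sense therefore has its own unknown conversion from cortical current to microvolts. Those factors could plausibly differ by roughly twofold, as much as the effect you seek. Neither matched intensity nor noise subtraction removes this, and 45 participants will share much of the bias.

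The neurons also respond to each stimulus whether or not a beat is represented. Your harmonic sum includes those responses, so sharper auditory transients alone could enlarge it.

I would keep the acquisition, add digitised electrode positions and change the main measure. After trial averaging, Fourier transformation and noise subtraction, divide the summed beat-related amplitudes by the sum across all rhythm-related frequencies within each sense. This cancels overall gain, provided your pattern also contains non-beat frequencies. Compare that index between senses and against the stimulus envelope, and check it under a common average reference.

Your planned ratio will probably exceed one, but it describes scalp voltage under two particular montages and cannot say how many times larger the cortical response is. Report it as descriptive and interpret the normalised index as relative beat prominence. A cortical amplitude ratio needs source modelling, ideally with individual MRIs, and will remain model-dependent.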